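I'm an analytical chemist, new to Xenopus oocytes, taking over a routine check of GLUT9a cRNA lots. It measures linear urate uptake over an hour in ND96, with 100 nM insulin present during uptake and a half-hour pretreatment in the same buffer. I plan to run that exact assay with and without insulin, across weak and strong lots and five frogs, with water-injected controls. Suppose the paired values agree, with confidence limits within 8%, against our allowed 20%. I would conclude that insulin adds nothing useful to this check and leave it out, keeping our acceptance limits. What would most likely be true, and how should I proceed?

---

Insulin could plausibly matter here. Oocytes respond to it through their own insulin and IGF receptors, and that signalling can change transporter activity or surface abundance, so I wouldn't have assumed agreement beforehand. But you are supposing that you have measured it, which leaves the question of whether your comparison could hide an effect relevant to the check.

Too short an exposure or an unsuitable buffer might conceal a biological response, but you are using the exact routine conditions, so a response that needs other conditions is irrelevant. A ceiling on uptake could mask stimulation, but uptake is linear and you include weak lots. Insulin might shift endogenous urate uptake, which the water-injected controls would reveal. Frogs vary in responsiveness, yet five with paired measurements give reasonable coverage, and limits within 8%, calculated with frog as the replicate, leave ample room against 20%.

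Could insulin be keeping the oocytes healthy? Over ninety minutes in ND96 they should need no such help, and any benefit ought to appear in your paired values. That leaves a dead insulin stock, which would produce agreement trivially and would matter if the acceptance limits had been set with active material. Making the comparison with a fresh stock, prepared according to the routine method, makes that unlikely at little cost.

Given that result, I would be fairly confident that insulin contributes nothing useful to this particular lot check, although it may regulate GLUT9a under other conditions. Run the comparison as planned and, if it comes out as you describe, omit the insulin and keep your acceptance limits.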